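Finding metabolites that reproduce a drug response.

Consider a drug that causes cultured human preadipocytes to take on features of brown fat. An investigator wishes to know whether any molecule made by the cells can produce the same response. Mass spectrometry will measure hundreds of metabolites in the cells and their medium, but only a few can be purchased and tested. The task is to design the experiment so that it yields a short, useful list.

It is tempting to equate accumulation with activity. In these cells, however, a metabolite can become less abundant after drug treatment, become more abundant in the medium, and induce browning when added. Its medium signal can also lie below the intensity threshold used to build the results table. Two routine filters, keeping only increases and rejecting anything unlisted in the medium, can each discard the compound being sought.

A better criterion is specificity to the phenotype, applied as follows.

1. Select a related drug, ideally one sharing the known target, and confirm that it fails to cause browning. Changes common to both drugs then receive lower priority.
2. Measure cells and medium at baseline and following vehicle, active drug or comparator. Begin with 24 hours and six biological replicates.
3. Apply false discovery rate control. Set aside ingredients of the medium and changes that the medium produces by itself.
4. Put first the metabolites that the active drug raises or lowers and the comparator does not (Tukey test, p < 0.05).
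5. Examine the unprocessed medium files for each one, going below the normal threshold.
6. Add each to cells over a range of concentrations. Score browning against vehicle and a positive control, and measure viability.

The comparator costs one additional group and can shrink a list of more than a dozen to one or a few, although the link between specificity and activity rests on one metabolite in one preadipocyte strain. The final step tests activity directly, so there is no need to determine beforehand why a metabolite has fallen.

Where no comparator exists, compare raw medium peaks between drug and vehicle and start with those that rise, a ranking with an unknown error rate. For the usual design, include the comparator and purchase the drug-specific metabolites first, whichever way their cellular levels move.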